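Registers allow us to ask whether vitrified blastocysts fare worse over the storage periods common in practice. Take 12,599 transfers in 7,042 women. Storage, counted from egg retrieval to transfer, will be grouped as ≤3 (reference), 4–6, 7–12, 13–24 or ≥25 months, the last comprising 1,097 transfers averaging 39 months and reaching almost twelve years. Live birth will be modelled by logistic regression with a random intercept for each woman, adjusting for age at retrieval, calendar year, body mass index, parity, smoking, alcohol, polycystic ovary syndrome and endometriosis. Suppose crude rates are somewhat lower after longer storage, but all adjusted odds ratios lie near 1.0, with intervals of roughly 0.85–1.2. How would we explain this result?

Let's begin in the tank. At liquid nitrogen temperature, a vitrified blastocyst is held in a glass where chemistry has effectively stopped, and a decade of background radiation is negligible. The main hazards come during cooling and warming, which every group undergoes. We therefore have little reason to expect a decline with time.

Why would crude rates fall, then? Storage time is not assigned at random. Long-stored embryos tend to have been frozen in earlier years, when results were poorer, and the women using them differ in reproductive history. If adjustment brings the odds ratios to one, the measured differences are enough to account for the crude gap.

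Could our categories hide a gradual decline? A steady loss would still appear as odds ratios stepping downwards, with the lowest in the last group, which averages about three years more storage than the reference. A 10% annual loss in odds would put that group near 0.73, well outside our interval. Pooling could conceal harm confined to the few embryos stored for close to twelve years, but that would not change the answer for common durations.

We should also consider selection that the model misses. The best embryos are usually transferred first, which penalises longer storage, while women returning for a sibling have a good prognosis, which flatters it. Parity and the random intercept partly address the latter. To hide substantial harm, the remaining favourable bias would have to outweigh embryo order and closely match the damage in every category, which seems unlikely.

We would explain the crude decline by who was treated and when, and conclude that storage over the usual months to few years has no detectable effect on live birth. At an illustrative baseline of 35%, our intervals allow roughly 31–39%, so small effects remain possible, and the data say little about storage approaching twelve years.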